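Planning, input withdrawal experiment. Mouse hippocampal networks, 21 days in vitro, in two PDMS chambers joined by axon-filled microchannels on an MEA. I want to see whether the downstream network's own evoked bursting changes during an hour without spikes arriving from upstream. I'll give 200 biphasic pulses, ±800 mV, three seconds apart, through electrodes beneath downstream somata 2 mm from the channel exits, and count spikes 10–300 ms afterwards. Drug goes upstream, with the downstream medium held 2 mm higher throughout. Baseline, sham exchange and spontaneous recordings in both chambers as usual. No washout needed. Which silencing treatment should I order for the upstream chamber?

What I need to remove is every spike generated upstream. Glutamate receptor antagonists would stop the bursts but leave intrinsically active cells firing, and muscimol depends on chloride gradients while leaving axons excitable. Tetrodotoxin blocks the action potential itself, and hippocampal sodium channels are sensitive to it. Slow recovery costs me nothing, since I don't need washout.

Could it reach the downstream cells? Even a small leak would depress bursting and mimic an effect of withdrawal. But two millimetres of extra medium gives about twenty pascals, pushing fluid towards the drug. In channels a few microns high and several hundred long, that should mean flow of tens of microns per second, ample to oppose diffusion of a small molecule. Packed axons will slow it, but they also narrow the diffusion path, and so little volume moves that the head is easy to maintain for an hour.

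That flow does leave the distal ends of upstream axons unblocked, so my pulses could conceivably excite them. However, I'm stimulating under somata two millimetres from the exits, well away from the dense incoming bundles. Any stray branch I recruit belongs to the local stimulus both before and after treatment, and it cannot bring back a burst from a silenced chamber. Likewise, my 10–300 ms window may include activity that travels upstream and returns at baseline, but losing that echo is part of the withdrawal I want to measure.

The stimulation itself might cause drift, since 200 pulses three seconds apart make a ten-minute train, and changing medium can disturb bursting too. The baseline and sham exchange already give me the comparison for those effects, while the upstream spontaneous recordings will show whether the block is complete.

I'm confident that the standard reagent suits this design. I'll order tetrodotoxin citrate, which dissolves readily in water, use it at 1 µM in the upstream chamber, and run the experiment as written.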